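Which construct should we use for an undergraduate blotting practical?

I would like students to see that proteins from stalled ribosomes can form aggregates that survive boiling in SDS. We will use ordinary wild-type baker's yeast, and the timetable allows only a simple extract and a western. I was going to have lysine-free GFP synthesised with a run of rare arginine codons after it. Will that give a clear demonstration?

Probably not. Removing lysines permits CAT tailing, the addition of alanine and threonine, but lysine-free GFP accumulates poorly, so students would likely see tails without aggregates.

Use a carrier that tolerates the change: HA-tagged Protein A ZZ, with all lysines replaced by arginine. Stall it with a downstream hammerhead ribozyme and no intervening stop codon. Keep that pairing, since each part's contribution is uncertain. Before class, check that stop-codon versions with and without lysines are similarly abundant. Then clear extracts at only 1,000 g and look for a slow smear, blotting the stack too.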